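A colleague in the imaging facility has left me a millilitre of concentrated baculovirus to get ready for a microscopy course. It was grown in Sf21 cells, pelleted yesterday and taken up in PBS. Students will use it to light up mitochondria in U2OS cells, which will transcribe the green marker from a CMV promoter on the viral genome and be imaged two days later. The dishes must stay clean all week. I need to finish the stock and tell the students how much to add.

I would normally filter this and titre it. Is there any reason not to? The case to worry about is a virus carrying ready-made soluble protein from the insect cells beneath its envelope. Putting that kind of concentrate through a filter can remove much of its protein delivery, and the reporter titre scarcely registers the damage. For such a job I would filter before concentrating and rely on aseptic handling afterwards.

Here, though, the U2OS cells make the marker from the DNA they receive. Nothing the students will look at has to arrive as protein. Gene delivery stands up well to filtration, so I will follow the routine.

First, I will mix the suspension gently to disperse clumps and push it through a sterile 0.45 µm PVDF unit in the hood. A small unit will waste less of my one millilitre.

Next, I will divide it among sterile tubes and incubate a sample to look for contamination, since filtering is no guarantee. If it grows anything, we will need a replacement batch.

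Then I will titre the filtered material, so that the number describes what the students actually receive. I will put a dilution series on counted HEK293T cells, centrifuge at 600 × g for 30 minutes and score green cells by flow cytometry after 24 hours. Multiplying the cell count by 0.1 and dividing by the stock volume in mL that gives 10% positives yields transducing units per mL.

Because cell lines differ in uptake, I will try a few doses on spare U2OS dishes and recommend the lowest that labels mitochondria clearly at two days.

Finally, tubes needed within a fortnight will go at 4 °C. The rest will go to −80 °C in 5% glycerol, to be checked after thawing. I see no need for an early cargo reading or an unfiltered control.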